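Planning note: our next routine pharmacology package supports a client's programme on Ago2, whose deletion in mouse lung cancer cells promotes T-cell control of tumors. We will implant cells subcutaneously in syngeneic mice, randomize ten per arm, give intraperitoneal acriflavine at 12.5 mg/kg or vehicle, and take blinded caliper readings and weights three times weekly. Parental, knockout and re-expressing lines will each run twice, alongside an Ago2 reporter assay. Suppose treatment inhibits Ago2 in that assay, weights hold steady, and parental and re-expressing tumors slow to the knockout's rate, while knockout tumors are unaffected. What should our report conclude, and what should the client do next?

Acriflavine is far from selective, since it intercalates DNA and inhibits HIF-1, and either action could slow a tumor. General cytotoxicity, though, should also slow the knockout, and steady weights argue against sick mice simply supporting less growth. A clonal quirk could make the knockout unresponsive, but restoring Ago2 would not then restore sensitivity. Randomization, blinding and a repeat run leave little room for chance or caliper bias. The compound's color and fluorescence could disturb an optical reporter, although that would not explain a tumor response that follows genotype.

The alternative I cannot dismiss is that the knockout tumors escape the drug's effect because they are already slow. Small tumors held back by T cells may have little hypoxia for a HIF-1 inhibitor to exploit, or too little growth for calipers to register a further reduction. Re-expression would restore fast growth and drug sensitivity together, so the rescue does not settle this. I think it the less likely reading, because an unrelated mechanism has no particular reason to bring both lines to the knockout's rate.

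We also have no immune readout. Matching the knockout's growth makes T-cell control plausible, but does not show that the drug works that way.

Our report should conclude that acriflavine slows these tumors in an Ago2-dependent manner at a tolerated dose, consistent with on-target inhibition. I will recommend that the client continue the programme with a CD8 depletion experiment, comparing drug and vehicle in parental and knockout tumors under depleting or isotype antibody. Depletion should let the knockout grow quickly, so any drug response that then appears in it would expose an action independent of Ago2. If it stays unresponsive and the parental benefit disappears, the client has good grounds to pursue Ago2 inhibition as a route to T-cell control.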